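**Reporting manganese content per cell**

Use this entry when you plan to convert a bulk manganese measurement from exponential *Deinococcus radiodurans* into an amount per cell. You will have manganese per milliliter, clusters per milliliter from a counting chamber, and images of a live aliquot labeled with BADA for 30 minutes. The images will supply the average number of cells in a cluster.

1. Add 15 µM Nile Red for the final 15 minutes of labeling. BADA alone can leave septa unseen, merging sisters in your count and inflating manganese per cell.
2. Rinse in medium, image immediately, and open the channels separately, because the membrane signal is noisier.
3. Count cells per cluster from the red boundaries, which include septa that BADA misses.
4. Multiply the mean by clusters per milliliter to obtain cells per milliliter. Divide manganese per milliliter by that number, and report the result.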